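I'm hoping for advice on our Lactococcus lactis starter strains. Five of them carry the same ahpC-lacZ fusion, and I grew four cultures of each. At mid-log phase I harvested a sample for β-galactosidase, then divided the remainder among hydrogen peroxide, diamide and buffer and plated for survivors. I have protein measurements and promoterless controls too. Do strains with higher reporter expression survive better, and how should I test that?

Your enzyme samples left the flasks before either oxidant went in. Had you collected them afterward, the agents could have reduced LacZ activity to different degrees, and you would need RNA measurements plus checks on extract and a constitutive fusion. Your assayed cells never met those agents, so you can read their activities as baseline expression in the normal way.

Start by calculating activity per milligram of protein and taking off the promoterless value. For each culture, divide the viable count after each challenge by the count from its buffer portion, and take the logarithm of that surviving fraction.

Next, plot log survival against specific activity, with one panel for peroxide and another for diamide. Show every culture, but assess the trend across strain means, because replicate cultures are not additional strains. With only five strains, any correlation will be imprecise.

An upward trend would suggest that baseline ahpC expression predicts tolerance. It would not establish cause, since the strains may differ in other defenses. You can run this analysis on your existing data.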